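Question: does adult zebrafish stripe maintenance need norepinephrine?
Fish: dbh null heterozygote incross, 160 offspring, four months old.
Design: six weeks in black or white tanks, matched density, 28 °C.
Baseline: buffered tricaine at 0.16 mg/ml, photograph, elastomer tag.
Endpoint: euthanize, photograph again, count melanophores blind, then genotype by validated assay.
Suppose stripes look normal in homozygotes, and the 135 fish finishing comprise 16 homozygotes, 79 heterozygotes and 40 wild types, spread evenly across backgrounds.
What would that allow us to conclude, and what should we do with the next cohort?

An incross of 160 should give about 40 homozygotes, 80 heterozygotes and 40 wild types. The last two classes finished almost exactly on target, while the homozygotes are 24 short and 25 fish are missing. Larval death would explain this poorly, because the 160 adults would then have been enriched for the other genotypes. Miscalling is unlikely with a validated assay. The simplest reading is that roughly 60% of the homozygotes were lost during the experiment.

Density and temperature were matched, and the even spread argues against one background being responsible. But identical handling need not be equally safe for every genotype. Fish lacking norepinephrine may be less able to restore circulation and ventilation after tricaine, even at a routine buffered dose, and photography plus tagging prolongs the exposure. That makes the baseline session a plausible cause, although the totals cannot distinguish it from gradual attrition.

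The normal stripes therefore come from a selected minority. They show that some homozygotes can keep their pattern for six weeks, but they cannot establish that norepinephrine is generally dispensable. Deaths from anesthesia might be unrelated to pigmentation, whereas a slow decline could have removed the very fish whose stripes were failing. Blind counting cannot correct that, and a larger cohort would repeat the selection.

For the next cohort, drop the baseline anesthesia and tagging. Photograph fish awake in a narrow water-filled chamber, and house them in small groups at matched density so that their markings identify them. Also collect losses daily, dating, photographing and genotyping each one. If homozygotes now finish near one quarter with normal stripes and counts, conclude that maintenance over this interval does not need dbh-dependent norepinephrine. If they still disappear, use the timing of the deaths to set an earlier endpoint, and limit the claim to that period.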